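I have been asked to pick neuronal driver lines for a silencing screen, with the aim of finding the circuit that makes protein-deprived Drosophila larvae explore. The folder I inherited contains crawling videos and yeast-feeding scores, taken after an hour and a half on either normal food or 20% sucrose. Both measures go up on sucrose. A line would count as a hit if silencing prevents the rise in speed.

These tracks come from animals that sat in a solution supplying no protein while also drawing out their water. Such larvae drink roughly double the usual amount. If I screen on speed as proposed, I could spend months mapping thirst neurons under the wrong name. The yeast scores don't protect me, since feeding and crawling can have separate causes.

Before choosing lines, I need to learn what reverses the speed increase in our control genotype. I'll split the sucrose larvae, give half a quarter of an hour on water, and keep half where they are. Then I'll track both against fed animals, with equally short rinses, and check drinking in spare larvae.

I expect water alone to bring speed back to normal. If it does, I'll screen for protein circuitry using yeast intake, after confirming that intake stays normal on complete food with 20% sucrose added. Speed hits would become candidates for a water-balance response.

If some extra speed survives rehydration, it may be nutritional, but I'd want to see refeeding remove it before building a screen around it.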